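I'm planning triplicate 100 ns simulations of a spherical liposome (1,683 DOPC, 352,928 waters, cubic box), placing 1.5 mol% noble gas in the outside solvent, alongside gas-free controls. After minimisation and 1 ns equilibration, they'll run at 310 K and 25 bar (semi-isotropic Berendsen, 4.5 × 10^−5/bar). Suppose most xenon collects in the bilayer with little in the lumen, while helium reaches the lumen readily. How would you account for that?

I'll start with roughly 5,300 gas atoms outside the vesicle. Each can remain dissolved, join a bubble, enter the lipid or pass into the lumen.

At roughly 0.8 M, both gases exceed their solubility at 25 bar, so I'd check for clusters before calling the counts partitioning. However, lipid uptake quickly lowers aqueous xenon, and helium, by far the more supersaturated, would be held back by external bubbles. That is unlikely to produce this contrast.

Could semi-isotropic coupling drive uptake? The box shape can drift, so isotropic coupling is preferable, but equal target pressures impose no sustained squeeze on a vesicle surrounded by water. Distortion would have to open defects or bring periodic images into contact to change the explanation, which seems unlikely here.

Next, I estimate 2,200 cubic nanometres of lipid against 10,600 of water, with only about 5% of that water inside. A rough xenon partition coefficient of 10–20 puts 70–80% in the membrane, leaving only 1–2% for the lumen even at equilibrium. Helium's much weaker preference leaves most of it available to both water compartments.

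I'd therefore attribute the result to affinity and mobility. Large, polarisable xenon is held among the acyl chains by dispersion interactions, depleting the finite aqueous supply, while small, weakly interacting helium diffuses quickly and exits either face. Little luminal xenon need not mean low permeability. I'd compare luminal and external dissolved concentrations over time to see how much reflects partitioning and how much reflects incomplete filling at 100 ns.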